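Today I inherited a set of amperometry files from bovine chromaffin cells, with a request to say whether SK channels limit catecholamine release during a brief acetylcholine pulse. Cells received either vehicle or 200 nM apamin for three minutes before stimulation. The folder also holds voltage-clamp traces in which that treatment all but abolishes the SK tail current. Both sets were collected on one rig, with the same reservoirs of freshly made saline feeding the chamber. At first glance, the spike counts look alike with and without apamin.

A blocker's measured potency belongs to the solution and conditions in which it was measured. If these cells had received apamin in culture medium, I couldn't assume that the tail recordings applied, since some drugs lose much of their effect there within minutes, serum or no serum. I would then want the incubated medium tested on clamped cells before believing a flat result.

But the same reservoirs supplied both sets of recordings, and the exposure was the same three minutes. The traces therefore tell me how much block the secreting cells experienced. I have no reason to request another calibration or more apamin.

I'll go straight to the ordinary analysis. I'll use one detection threshold throughout, count spikes and integrate their charge for each cell, then compare apamin with vehicle while accounting for which preparation each cell came from. If the confidence interval excludes a meaningful increase, I'll write that SK current does not appreciably limit release under this stimulus. If it is wide, I'll ask for more cells at the same dose.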